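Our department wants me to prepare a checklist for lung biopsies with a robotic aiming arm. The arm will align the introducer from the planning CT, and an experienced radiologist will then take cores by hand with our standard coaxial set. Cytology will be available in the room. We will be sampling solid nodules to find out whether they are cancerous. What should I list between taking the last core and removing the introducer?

I should list aspiration, with some of the material fixed in formalin for a cell block. The arm aims the needle, but the specimens are still ordinary cores, which miss around one cancer in ten. The block is less sensitive alone, yet it fails partly in other patients and recovers about half of those misses, likely by collecting cells when coring falls short. Even benign-reading cores can hide a recoverable cancer. My checklist will require both specimens in every stable patient, however good the cores appear, with malignancy in either counted as positive.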